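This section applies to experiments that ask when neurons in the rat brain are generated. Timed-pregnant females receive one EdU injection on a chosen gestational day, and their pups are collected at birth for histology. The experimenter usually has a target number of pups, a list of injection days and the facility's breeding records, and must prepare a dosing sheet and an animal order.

The customary plan takes 50 mg/kg from BrdU protocols and divides the pup target by the normal litter size, but this can leave you short. EdU is the more toxic label, and a single dose above about 25 mg/kg can reduce the number born.

1. Set the dose at 25 mg/kg before counting animals. This matters most, because 10 to 25 mg/kg gives clear labeling with little litter loss. The starting dose suits E12.5 to E17.5, with the sperm-positive day as E0.5. Do not assume that older embryos tolerate more.

2. Troubleshoot faint signal at the bench, where changes cost no pups. Finish any in situ hybridization, then incubate permeabilized 50 µm floating sections for 30 minutes in a fresh mixture made in this order: PBS, 5 mM copper sulfate, 1 mM THPTA, 30 mM sodium ascorbate and 25 µM fluorescent azide.

3. Predict pups per dam as m = L × r, since the untreated mean L must be scaled by the surviving fraction r. Take r near one at 25 mg/kg or below. Higher doses require a pilot because the threshold and losses are not well established. Include lost litters as zeros, or you will inflate the mean.

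4. Allow for chance by taking the lowest number of pregnant dams n that meets n × m − 1.645 × s × √n ≥ N. Here s is the standard deviation of litter size and N is the target, which you will reach about 95% of the time. Give each injection day several litters, because littermates are not independent.

5. Split the order so that you can adjust. Compare initial live births with controls or facility records, and confirm deep cortical labeling after early injections and upper-layer labeling after late ones. If litters run small and staining is strong, reduce toward 10 mg/kg.

These steps do not establish safe doses for mice, repeated injections or survival beyond birth. Labeled neurons may be affected even when litter size is normal.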